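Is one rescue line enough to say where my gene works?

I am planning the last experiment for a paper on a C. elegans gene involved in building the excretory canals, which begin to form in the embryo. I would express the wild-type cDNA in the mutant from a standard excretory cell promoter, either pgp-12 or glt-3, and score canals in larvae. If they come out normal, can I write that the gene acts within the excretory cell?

You could write only that the result is consistent with action there. Existing pgp-12 and glt-3 reporters are also expressed in other embryonic tissues, so other cells could be supplying your rescue.

Make a reporter from your exact fragment, at your working copy number, and image whole embryos for as long as the gene acts. If other cells light up, change drivers or use mosaics. The 785 bp upstream of the T28H11.8 start codon is a workable replacement, with a reporter detectable only in the excretory cell in embryos and larvae.

That fragment can also drive ZIF-1 to deplete your protein once it carries a ZF1 tag. Lumens still start forming, perhaps because depletion comes too late, so this would not exclude a role in initiation. Run driver-only and tag-only controls. Endogenous ZIF-1 degrades tagged proteins in early somatic cells, so use zif-1(gk117) if yours is needed then.

For this paper, build the T28H11.8 rescue, verify its expression while your gene acts, and claim autonomy if it restores the canals.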